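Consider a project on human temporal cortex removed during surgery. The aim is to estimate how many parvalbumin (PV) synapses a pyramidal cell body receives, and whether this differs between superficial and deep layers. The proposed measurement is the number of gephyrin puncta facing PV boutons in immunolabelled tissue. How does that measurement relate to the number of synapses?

A synapse enters this count only if it exists and its gephyrin is detected. Let N be the true number and f the fraction with detectable gephyrin. Ignoring accidental overlaps, the observed count is G = fN. For two layers, G₁/G₂ = (f₁/f₂)(N₁/N₂). The count is therefore accurate only when f is near one, and the ratio only when f is the same in both.

For inhibitory synapses on pyramidal somata in mouse somatosensory cortex, f is roughly two thirds to four fifths. Those synapses that go unseen probably hold little gephyrin, though probes might be overlooking it. Results are mixed between labs, and the mouse value cannot be assumed for humans, so f must be checked here.

It cannot be estimated from sites chosen for their gephyrin, since all would be positive. Nor can all touching boutons serve as the denominator, since some may synapse elsewhere. We need independent evidence of a synapse, which leads to these steps.

1. Take tissue from about three donors, sampling both layers. With gephyrin concealed, select about 100 PV/VGAT contacts per donor and layer that have GABA-A receptor α1 facing the soma.

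2. Score gephyrin in all planes by the intended method. Positives divided by selected contacts estimates f for this population.

3. Verify staining on nearby dendrites, and shift the channels to measure chance overlap.

4. If nearly all contacts are positive in both layers, well above chance, retain G. Otherwise, examine the negatives at high resolution. If they are synapses, G undercounts, although the reason remains open.

5. In that event, remove f from the measurement. Use array tomography of 70 nm sections, requiring GAD, VGAT and synapsin together on at least two consecutive sections and adjacent α1 on at least one. This convention has no side-by-side validation and cannot see synapses without detectable α1. Score PV and gephyrin afterwards, and compare the layers on the PV synapses so defined.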